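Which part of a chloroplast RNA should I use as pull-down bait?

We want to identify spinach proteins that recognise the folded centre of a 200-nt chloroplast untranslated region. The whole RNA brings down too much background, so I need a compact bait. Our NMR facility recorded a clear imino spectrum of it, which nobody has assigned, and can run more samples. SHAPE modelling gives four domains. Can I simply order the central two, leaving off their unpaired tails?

Compare a series of fragments with your full-length imino spectrum, and keep shortening even after some of them misfold. The native fold can disappear at one length and return at a smaller one, probably because a strand that lost its partner pairs elsewhere until it too is removed. A single bait drawn from SHAPE could collect proteins that recognise the wrong structure. The model may miss a hairpin, and those tails may include a nucleotide that the fold needs.

Start by fixing the conditions for the reference and all fragments. A reasonable choice is 50 mM NaCl and 20 mM MES at pH 6.0 and 298 K, where noncanonical iminos are easier to see than at neutral pH.

Design primers that move inward by 10, 20, 30, 40 nt and so on from each side, up to the centre you care about. Transcribe the symmetric set first, keeping track of any bases added for transcription.

Ask two questions of each spectrum. Has anything appeared that the parent lacks? One distinct peak is enough for doubt. Has anything from the core vanished? Use as your working core list the parent peaks that any shorter fragment shows in the same place. Signals from discarded flanks are allowed to go.

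Now pair the same primers unevenly, including combinations smaller than your failures. Reappearing native signals tell you that a useful end is close.

When adjacent constructs differ, say with surplus peaks in one and absent peaks in the next size down, fill in that gap although neither passed. Anchor one end and grow the smaller construct base by base, skipping none, since just one length may work. Then see whether the anchored end can come in.

Take the smallest fragment with a complete core and no foreign peaks, and compare its imino NOESY with the parent's. Test a known binding partner if you have one. Save modelling for afterwards, using only models that agree with the observed noncanonical pairs.

Experience with this is slim and does not cover magnesium, and an imino match cannot guarantee the tertiary fold. Repeat the comparison with the tagged bait in your pull-down salts.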